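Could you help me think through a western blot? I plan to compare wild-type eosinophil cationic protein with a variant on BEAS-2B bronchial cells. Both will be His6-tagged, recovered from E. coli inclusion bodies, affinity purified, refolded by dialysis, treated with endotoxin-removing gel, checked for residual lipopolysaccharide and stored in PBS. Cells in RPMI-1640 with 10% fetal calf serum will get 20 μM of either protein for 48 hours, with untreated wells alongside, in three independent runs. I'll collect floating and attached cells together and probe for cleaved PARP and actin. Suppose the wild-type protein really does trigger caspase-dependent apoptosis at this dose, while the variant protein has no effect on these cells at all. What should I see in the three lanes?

A cleaved PARP blot relies on cells having PARP1 and working executioner caspases, and on the dying cells reaching the lysate. BEAS-2B cells have that machinery, and collecting the floaters avoids the main loss. By 48 hours some cells may have become secondarily necrotic and leaked protein, but nearly all the apoptotic cells would have to do so to erase the band, which is unlikely with asynchronous death.

The protein itself is unusual, being very cationic and sticky, and 20 μM is roughly 0.3 mg/mL. Carryover could inflate your protein assay and underload both treated lanes. After washing the pooled cells, though, that should be modest, and actin would reveal it. Serum binding and imperfect refolding could affect potency, but your premise already has the wild type active at this dose.

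You should therefore see a clear cleaved PARP band at about 89 kDa with wild-type protein, and a faint or absent band in both the untreated and variant lanes, which should look alike. If your antibody also detects full-length PARP, the 116 kDa band may weaken with wild type. Actin, at about 42 kDa, should be similar across all three.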